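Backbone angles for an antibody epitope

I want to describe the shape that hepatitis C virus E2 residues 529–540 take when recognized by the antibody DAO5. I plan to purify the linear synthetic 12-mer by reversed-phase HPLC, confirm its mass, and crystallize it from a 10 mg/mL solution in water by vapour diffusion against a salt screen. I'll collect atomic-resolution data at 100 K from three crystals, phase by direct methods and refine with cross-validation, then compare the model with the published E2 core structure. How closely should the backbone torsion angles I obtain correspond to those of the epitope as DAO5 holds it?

The answer depends on whether the peptide's own conformational preference outweighs the forces from its surroundings. A linear 12-mer has little room for a hydrophobic core and, without a crosslink, usually samples many backbone shapes separated by roughly 1 to 2 kcal/mol, exchanging in nanoseconds to microseconds. Crystals grow over hours to weeks, so the lattice has ample time to select even a rare shape that packs well.

Your 10 mg/mL solution is roughly 7 mM, and the crystal will be several hundred millimolar, with much of each peptide's surface touching its neighbours. Each packing contact or intermolecular hydrogen bond can contribute roughly 1 kcal/mol, and there will be many. Antibody binding, typically worth roughly 10 kcal/mol overall, is likewise enough to select or impose a shape, but through entirely different contacts, and DAO5 is absent from your drop. For the two structures to agree reliably, the peptide would need one strongly dominant fold, which is unlikely here. Atomic resolution and agreement among three crystals would only establish the lattice conformation precisely.

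The E2 core comparison cannot resolve this. There the segment is held by the rest of the protein, and an antibody that binds it as a linear epitope may recognize a rearranged form. Neither a match nor a mismatch would tell you what DAO5 holds.

You should therefore expect no dependable correspondence. A local turn might coincide, but individual angles could differ by tens of degrees to more than 100 degrees, and you could not tell which were right. Instead, co-crystallize the peptide with DAO5 Fab or scFv. Fab at 10 mg/mL is about 0.2 mM, so 0.6 to 1 mM peptide gives a useful excess. Phase by molecular replacement, confirm the peptide with omit maps, and check that lattice neighbours do not contact it. Even a structure at around 2 Å would give you the relevant angles for the ordered residues.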